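A yeast geneticist would naturally assume that the biggest colonies are the successfully edited ones. But when the editing plasmid carries two copies of one promoter, big colonies tend to be failures. Recombination has probably removed their editing machinery, sparing them the expense of cutting and repair.

Someone editing human cells might likewise assume that a permanent, harmless edit will hold its share of a culture. After delivery with polyethylenimine it can slip, probably because edited cells took the heaviest dose of toxic reagent and lag behind. In both stories, growth seems to hand the population to whoever carries least. Now come with me to the greenhouse.

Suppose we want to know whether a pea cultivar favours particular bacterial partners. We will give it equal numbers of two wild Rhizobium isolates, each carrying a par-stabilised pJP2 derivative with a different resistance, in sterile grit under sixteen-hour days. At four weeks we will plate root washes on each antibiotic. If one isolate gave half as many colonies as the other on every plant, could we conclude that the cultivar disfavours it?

Our roots provide the generations, as the plate and flask did, and the plasmid provides something to be rid of. But notice that these escapees would drop out of our counts entirely. If one isolate kept its plasmid in every cell and the other in half, an impartial plant would give exactly that result. Consistent replicates wouldn't tell us otherwise.

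So we couldn't conclude it yet. Some wild Rhizobium isolates readily lose these plasmids, RK2 par genes notwithstanding, so sharing a vector doesn't mean sharing its stability. Grow each isolate alone on this cultivar for four weeks, plate without selection, and patch at least 100 colonies onto its antibiotic. If either shows loss, plate the mixtures nonselectively too, identify the marker-free colonies by strain-specific PCR, and recalculate the ratio with them included.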